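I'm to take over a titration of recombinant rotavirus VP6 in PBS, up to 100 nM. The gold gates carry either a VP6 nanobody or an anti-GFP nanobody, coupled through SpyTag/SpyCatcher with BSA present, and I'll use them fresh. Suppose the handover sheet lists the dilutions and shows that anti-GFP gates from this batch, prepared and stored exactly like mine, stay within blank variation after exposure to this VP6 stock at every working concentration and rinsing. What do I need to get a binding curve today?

Ordinarily I'd subtract the control's change from the sensing gate's change, and the weakness is that anything the control does alone ends up in my curve. That matters when nontarget protein raises the potential of anti-GFP gold, as it can even with BSA and a good rinse. Subtracting that rise would look like extra binding. An overnight lysozyme soak is the remedy for gates that behave that way.

But the sheet tells me how these gates behave. Their batchmates, handled the same way, stay within blank variation after meeting my protein at my concentrations and being rinsed. Buffer-only readings couldn't have told me that, whereas these involve the very exposure I care about. There is no shift for a soak to remove, so I'll use the gates fresh.

I'll take baselines in 0.001× PBS, incubate each dilution in 1× PBS for 15 minutes, then wash and read in 0.001× PBS. Then I'll subtract the control as usual and plot the difference against VP6 concentration this afternoon.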